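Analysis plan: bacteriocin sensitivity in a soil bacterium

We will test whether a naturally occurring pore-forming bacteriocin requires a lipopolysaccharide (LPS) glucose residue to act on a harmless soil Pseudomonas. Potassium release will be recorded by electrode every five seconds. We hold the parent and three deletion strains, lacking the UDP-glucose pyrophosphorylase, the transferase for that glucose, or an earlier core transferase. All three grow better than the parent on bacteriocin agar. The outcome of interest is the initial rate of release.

The mutants will not be pooled as receptor-free. Removing a precursor supplier can leave enough sugar for a near-normal response, so pooling could conceal a real requirement. The primary comparison will be between the parent and the glucose transferase deletion, with the earlier transferase deletion as the candidate negative control.

Because growth can overstate or understate protection from efflux, every strain will first be piloted on the electrode at the final dose and duration. The dose in moles will equal molecules per cell times cell number divided by Avogadro's number.

Traces will be zeroed at addition and corrected for untreated drift. Each mutant's initial slope will be divided by the parent's, using at least three independent runs. Only strains matching their untreated controls will count as non-responders.

If the supply mutant responds while the glucose transferase mutant does not, we will examine their LPS for residual glucose and will not call the sugar dispensable. The precedent comes from colicin N in E. coli K-12, so leakiness in our organism remains to be tested.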